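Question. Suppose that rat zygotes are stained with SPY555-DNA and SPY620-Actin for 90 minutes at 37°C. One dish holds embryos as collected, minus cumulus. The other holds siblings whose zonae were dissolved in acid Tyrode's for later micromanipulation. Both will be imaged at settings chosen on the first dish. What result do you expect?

Model answer. The same stain is applied with and without an outer coat. Knowing that a coat is porous doesn't establish equal labeling, because either its presence or the treatment that removes it might matter.

In mouse zygotes, acid removal of the zona reportedly strengthens labeling with these small dyes considerably, by an unknown mechanism. For rats this is only a suspicion, but the second dish may be brighter, even saturated, and could be misread as containing more actin or DNA.

To settle it, image both dishes at identical, unsaturated settings. For each channel, divide the background-subtracted zona-free intensity by the intact value. A ratio well above one would show that the effect extends to rats. In that case, remove the zona before staining whenever signal matters, and choose exposures on embryos prepared that way.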